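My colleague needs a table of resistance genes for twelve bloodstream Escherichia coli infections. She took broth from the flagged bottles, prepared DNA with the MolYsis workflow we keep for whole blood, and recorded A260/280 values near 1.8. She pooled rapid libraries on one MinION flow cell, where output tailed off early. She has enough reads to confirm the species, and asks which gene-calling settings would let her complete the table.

No setting can make a missing gene trustworthy at low coverage. She needs about 25×, meaning 125 million E. coli bases per sample for a five-megabase genome.

The preparation is the first suspect. MolYsis depletes host DNA, which whole blood needs, but flagged broth is usually nearly two-thirds microbial already. Depletion can then improve yield only about 1.6-fold, and it may produce impure extracts that kill pores despite a normal A260/280. That does not happen everywhere, so she should inspect A260/230 and the run's pore activity.

She should re-extract 1–1.5 mL of untreated broth, ideally drawn within a day of flagging, using the BiOstic Bacteremia kit with its inhibitor removal and no preliminary host-removal spin. Extracts under 2.2 for A260/230 or 1.8 for A260/280 need 1.8× AMPure XP cleanup, and exclusion if they fail again. She can then load 200 ng per barcode on a fresh flow cell, allow roughly 15–20 hours, and subtract human reads before calling genes. The finished table will still need phenotypic susceptibility results beside it.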